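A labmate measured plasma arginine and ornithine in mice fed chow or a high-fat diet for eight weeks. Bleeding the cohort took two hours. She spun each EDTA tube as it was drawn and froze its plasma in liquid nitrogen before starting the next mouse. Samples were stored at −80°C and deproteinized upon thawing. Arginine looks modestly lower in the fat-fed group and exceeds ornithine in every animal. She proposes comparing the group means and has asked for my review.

Her comparison can go ahead as proposed. A long collection becomes a concern when mouse whole blood waits for a shared spin at the end. After roughly two hours, even iced blood from a clean draw can give less than 20 µM arginine and more than 150 µM ornithine, probably from arginase acting in the tube. Support for that effect is still preliminary, and anyone who holds blood can test it by separating part of each draw immediately.

Here, however, each sample was separated and frozen before the next animal was bled. The two hours describe the length of her session, and no blood spent that time waiting. Protein removal at thawing also dealt with the arginase in the plasma itself. Her individual values fit this history, with arginine above ornithine throughout.

She should plot the values for each mouse and report the difference in means with its confidence interval, using Welch's t-test if the distributions are reasonable. The measurements can be read as circulating concentrations, and there is no reason to repeat the collection.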